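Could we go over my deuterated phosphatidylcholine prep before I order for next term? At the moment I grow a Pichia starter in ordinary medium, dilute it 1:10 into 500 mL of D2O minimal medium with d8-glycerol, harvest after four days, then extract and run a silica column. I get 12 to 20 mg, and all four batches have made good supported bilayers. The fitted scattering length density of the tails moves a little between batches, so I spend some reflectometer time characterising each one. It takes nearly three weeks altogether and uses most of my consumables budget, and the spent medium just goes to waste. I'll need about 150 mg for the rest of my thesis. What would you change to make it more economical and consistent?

The biggest gain would come from making the remaining 150 mg as one pooled lot and characterising it once. I'd also change the starter, because a 1:10 dilution brings in about 10% ordinary water plus unlabelled cells and leftover carbon, which is the likeliest source of your drift.

1. Adapt a few millilitres through 50% and then full D2O medium with d8-glycerol, and freeze aliquots. Start each run from one, pelleting the deuterated preculture before inoculating. The tails will be more deuterated than before, so keep old batches separate.

2. Improve the yield per litre before ordering. At present you need about ten batches, or five litres. Pichia in flasks is often limited by oxygen or acidification, so try 25 mL cultures in baffled 250 mL flasks, buffered near pH 6, at your current glycerol concentration and double it. Compare PC per unit cost, since extra d8-glycerol may outweigh the D2O saved.

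3. Harvest at a fixed growth stage, judged by OD, and hold the temperature constant. Both affect chain unsaturation and therefore scattering length density.

4. Re-extract one cell residue after bead beating. Yeast walls can retain plenty of lipid, and a strong PC spot on TLC means extra yield for almost nothing.

5. Distil the spent medium to recover D2O, neutralising it first and checking enrichment by density or NMR. Use it for adaptation and precultures, since it will have picked up some hydrogen.

6. Grow flasks in parallel, freeze the pellets and purify them together on one or two larger columns. Check fractions by TLC before pooling, aim for 180 mg, and store single-use portions in glass under argon at -80 °C.

Before buying, ask your neutron facility's deuteration lab, which may supply biomass or purified PC through a proposal. If a single species would suit the experiments, price synthetic deuterated PC too, though switching would cost you comparability with your existing bilayers.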